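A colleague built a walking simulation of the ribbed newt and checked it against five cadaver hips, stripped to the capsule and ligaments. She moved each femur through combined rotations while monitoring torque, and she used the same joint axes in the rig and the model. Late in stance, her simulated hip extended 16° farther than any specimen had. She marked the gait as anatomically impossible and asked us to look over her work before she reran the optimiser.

First, set those 16° beside the differences among her five newts. Leave out each hip in turn and measure how far it goes beyond the other four. If the animals disagree by about as much as the simulation overshoots, she should withdraw the word "impossible". Salamander hip limits can differ between individuals by some 40°, and normal walking can pass the largest cadaver value by roughly 20°.

Her reasoning is natural, since stripping muscle frees a joint. But a sixth newt has a one-in-six chance of exceeding all five even with unbiased measurements. Gentle loading, or fixing together bones that move separately in life, may also narrow every specimen's range, which the leave-one-out check cannot detect. Matching the axes cures none of this.

She should finish the assessment as follows.

1. List each hip's endpoints with the two accompanying rotations. Similar total excursions can conceal ranges that are shifted.
2. Examine how densely extension was sampled and at what torque she stopped. If the tissue allows, push harder, and drop any trial with tearing or loosening.
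3. Express the disputed pose as a rotation matrix A and each sampled pose as B. Take the smallest value of arccos((trace(AᵀB) − 1)/2) as the excess, free of Euler-angle distortion, and repeat the comparison among specimens with it.
4. Seek bone poses from living newts throughout a stride, preferably by biplanar X-ray video. These are the best test of the gait.
5. Run the optimiser with measured and widened limits, and present both.

If the excess resembles the variation, she should give its size and say that the gait remains possible pending live kinematics. Overlapping bones, a disarticulated hip or an excess far outside plausible variation would still warrant rejection. The 20° figure rests on very little evidence, so she should not adopt it as an allowance.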